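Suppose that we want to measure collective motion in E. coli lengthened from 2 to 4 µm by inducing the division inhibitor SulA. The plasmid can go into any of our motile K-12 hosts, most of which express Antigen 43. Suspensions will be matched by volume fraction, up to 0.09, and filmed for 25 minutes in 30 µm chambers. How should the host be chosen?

The familiar objection, that longer cells bring more biomass, is met by matching volume fractions. Less obvious is the assumption that blocking division changes nothing but shape. Any such intervention might also alter adhesion, which hardly shows among scattered cells but can reorganise a concentrated suspension.

When cephalexin is used to double cell length, aggregation through Antigen 43 can rise steeply despite normal individual swimming. Because the reason is unknown, we can assume neither that SulA does the same nor that avoiding the drug avoids the problem. If clumps form, their effect on velocity correlations, possibly an increase, would be misassigned to aspect ratio. Dispersed, drug-elongated cells, on limited evidence, show collective motion no stronger than that of short ones.

The host should therefore be chosen by an aggregation test. Keep induced and uninduced cells at 0.09 for 25 minutes and inspect them under the microscope. A host that stays dispersed in both states can be used unchanged. Where Antigen 43 causes clumping, use a Δflu derivative, which lacks it, for both lengths. Accept that derivative once it matches its parent's collective motion and chemotaxis without inducer, and swims normally and stays dispersed with it.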